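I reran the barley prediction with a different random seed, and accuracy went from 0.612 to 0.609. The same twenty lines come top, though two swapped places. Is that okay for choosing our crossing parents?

Yes, that's fine. A change of 0.003 is the sort of wobble you expect from random sampling in the model or a different cross-validation split, and it is far smaller than the uncertainty in the accuracy itself. Getting the same twenty lines is what matters, and the two that swapped are effectively tied.

Average the predictions from the two runs and choose from that list. Where lines are close, decide on disease resistance, quality and relatedness, and avoid pairing near relatives so that the crosses have plenty of variation to select from.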